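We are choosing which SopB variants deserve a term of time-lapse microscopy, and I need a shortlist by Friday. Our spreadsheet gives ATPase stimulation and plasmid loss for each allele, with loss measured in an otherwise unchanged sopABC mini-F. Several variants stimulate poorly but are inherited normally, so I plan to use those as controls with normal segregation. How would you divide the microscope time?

Retest those controls before allocating time. Genes expressed beside sopC, even constitutively, can look normal yet raise loss several hundredfold when supplied separately.

Move each operon onto a compatible low-copy vector, paired with a sopC-only plasmid lacking killing genes. Set expression so wild type fully stabilizes it, and include empty vector. Select only for the supplier and calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction retaining the test plasmid and n counts generations. Image alleles spanning the resulting mutant-to-wild-type ratios. These rank defects but do not predict natural loss.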